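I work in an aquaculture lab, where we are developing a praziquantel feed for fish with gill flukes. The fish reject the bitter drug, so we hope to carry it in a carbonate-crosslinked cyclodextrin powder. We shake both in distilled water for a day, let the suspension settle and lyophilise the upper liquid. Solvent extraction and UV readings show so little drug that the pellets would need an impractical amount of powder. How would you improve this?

Your likely bottleneck is that most of the praziquantel never dissolves, so it cannot diffuse into the polymer. Whatever loaded polymer sinks is then left behind. Soaking in concentrated ethanolic drug solution and collecting the particles may give around ten times the payload, even though ethanol weakens cyclodextrin binding.

First confirm that your powder stays insoluble and filterable in absolute ethanol. Then dissolve 500 mg praziquantel in 50 mL, add 250 mg carrier, and stir for two days at room temperature, protected from light. Collect the particles on a filter and give them about three days at 25 °C to dry. Budget for roughly nine tenths of the drug passing through.

That gain is not established for praziquantel, so prepare water and 50% ethanol batches too, recovering them identically. Extract each and rank them by 100 × drug mass / carrier mass.

Drug dried onto the outside would inflate that figure and still taste bitter. Before making feed, use a dry blend of equal composition as your reference, and look for absent crystals, altered infrared bands, broadened solid-state NMR signals and no early release burst.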